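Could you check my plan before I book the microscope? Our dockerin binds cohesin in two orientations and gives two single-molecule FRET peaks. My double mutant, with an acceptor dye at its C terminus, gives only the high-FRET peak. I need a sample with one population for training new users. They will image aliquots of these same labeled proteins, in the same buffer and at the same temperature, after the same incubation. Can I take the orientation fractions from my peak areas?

Use the peak areas as they stand. Exclude donor-only and bleached molecules as usual, divide each orientation's count by the total, and report the missing population as below your detection limit.

A vanished peak needs an independent check when the mutant will be used without its dye, because the dye can destabilize one orientation and make a weak mutation look like a knockout. Your trainees will image the same labeled proteins under the same conditions, so whatever the dye contributes is part of the sample you want to describe. Book the microscope.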